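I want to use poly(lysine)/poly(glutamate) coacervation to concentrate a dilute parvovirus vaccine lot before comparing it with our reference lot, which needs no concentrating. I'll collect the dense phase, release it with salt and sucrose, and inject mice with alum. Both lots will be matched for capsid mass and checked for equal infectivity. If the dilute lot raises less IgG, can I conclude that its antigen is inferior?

Unequal dosing is the obvious objection, but matching capsid mass takes care of it. What concerns me is that only one sample passes through a preparation step, and it keeps the reagents from that step. Processing aids can affect the final assay while leaving an intermediate check untouched, so their effect gets attributed to the sample.

Here the aids are the polypeptides, and the reassuring check is infectivity. A capsid might still enter cells with its dominant antibody epitopes covered, or it might lose its place on alum to the polymers. Neither explanation is proven, and the release solution could contribute. In any of these cases you could reject a perfectly good lot.

You therefore couldn't draw that conclusion. Although the evidence is limited, expect parvovirus recovered from these coacervates to raise less IgG with alum than free virus, even unheated and fully infectious. Don't assume that poly(lysine) gives it an adjuvant advantage. Put part of the reference lot through the identical procedure, and inject it alongside untreated reference at the same capsid and alum doses. A gap between those two measures the procedure's effect. For the cleanest verdict on the lots themselves, bring both into the same buffer by a polymer-free method such as ultrafiltration.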